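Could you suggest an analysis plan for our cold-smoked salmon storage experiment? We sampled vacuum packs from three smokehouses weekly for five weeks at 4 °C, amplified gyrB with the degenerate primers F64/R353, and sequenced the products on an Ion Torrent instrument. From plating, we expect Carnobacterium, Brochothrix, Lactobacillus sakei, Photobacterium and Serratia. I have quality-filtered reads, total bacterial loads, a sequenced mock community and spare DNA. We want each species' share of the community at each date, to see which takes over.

Plan to count both gyrB and its paralogue parE. In Firmicutes these primers amplify both, and that happens in the PCR, whatever sequencer follows. Expect parE to supply roughly 70–95% of Carnobacterium reads, 80% of Brochothrix reads and 30% of L. sakei reads, while Proteobacteria yield only gyrB. Keeping only gyrB would cut Carnobacterium counts about 3- to 20-fold and could hand the lead to Photobacterium or L. sakei.

1. Extract both genes from several genomes per expected species. Trim them to the amplicon and label each by gene and species.

2. Assign your sequences against both genes together. Choose cutoffs from the distances within and between reference species. Strains of one species can share only 94–95% gyrB identity, so a 98% cutoff may reject them.

3. For every pack, calculate species abundance as (its gyrB reads + its parE reads) / (all gyrB and parE reads). This step matters most. Do not halve species that yield both genes, since summing does not generally inflate them.

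4. Follow parE / (gyrB + parE) for each species across packs. It should be fairly steady. If it swings well beyond 10–15 percentage points, look for low counts or misassignment. Use your own shares if your PCR conditions differ.

5. If you count lineages over time, treat the genes separately, because one strain can contribute a variant of each.

6. Check the mock against its known composition, and run genus-level 16S or species-specific qPCR on some spare DNA. For qPCR, multiply each proportion by total load, regress against the qPCR estimate on log scales, and inspect residuals by species.

Validation of this approach is limited, so report the curves as semiquantitative. Brochothrix can remain badly underestimated, and an uncharacterised genus can be missed entirely. Include 16S for any smokehouse whose flora you do not already know.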